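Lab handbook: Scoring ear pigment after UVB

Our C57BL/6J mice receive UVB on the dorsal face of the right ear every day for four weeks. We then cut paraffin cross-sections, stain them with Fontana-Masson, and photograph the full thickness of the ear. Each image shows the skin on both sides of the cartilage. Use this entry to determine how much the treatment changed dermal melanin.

1. Process matched sham-irradiated mice in every staining run, using the same threshold. Ventral dermis cannot serve as the baseline, because it can lose melanin while the irradiated dorsal dermis gains it. Comparing the two inflates the response.
2. Trace dermis and epidermis separately on each side. They respond differently, and epidermal melanin can rise overall while the dermal total stays near normal.
3. Record area fraction and melanin-positive area per millimeter of ear length. Calculate with the latter, which adds across faces and is not diluted by thickening.
4. Average sections within each mouse, since animals are the replicates.
5. Divide the treated dermal mean by the sham mean for the dorsal face, the ventral face and their sum. Give confidence intervals, and repeat for epidermis.
6. Write "net dermal gain" only when the sum rises. Opposite changes with a steady sum indicate altered distribution, without proving that pigment moved or was exactly conserved.

Evidence for the shaded-side loss comes from one laboratory, so inspect your own ventral comparison each time.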